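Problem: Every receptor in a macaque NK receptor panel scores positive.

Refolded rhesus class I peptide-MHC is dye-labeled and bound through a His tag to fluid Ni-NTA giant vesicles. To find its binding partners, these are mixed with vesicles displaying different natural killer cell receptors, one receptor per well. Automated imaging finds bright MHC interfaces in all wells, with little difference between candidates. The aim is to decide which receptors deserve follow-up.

Likely cause: The MHC vesicles may be adhering to each other. Refolded, labeled class I protein can concentrate between membranes with no receptor present, so a well-wide average can make any candidate look positive. Bare vesicles or an unrelated tagged protein will not expose this, because many proteins anchored in the same way stay evenly spread.

What to do:

1. Set up the decisive control, a well containing only MHC vesicles. Match the screen's loading, and repeat for every protein preparation. A reasonable initial recipe is 1.25–2.5 pmol protein with roughly 1.6 µg lipid in 200 µl, incubated for 30 minutes. Image each receptor alone too.
2. Add reference wells. Human CD2 vesicles alone should show no enrichment, whereas CD2 vesicles meeting CD58 vesicles should.
3. Measure mean intensity at the interface and on each partner's free membrane, subtract background, and take R = I(contact) / [I(free A) + I(free B)]. Doubled brightness between equal coats means R = 1 and no accumulation.
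4. Confirm that a lipid dye gives about 1, and compare means across three or more preparations. Protein values reliably above 1 in the MHC-only well establish self-binding.
5. Rerun the panel with a distinct lipid dye in the receptor vesicles. Sort interfaces into MHC–MHC and MHC–receptor classes, and call hits only from enrichment in the second class.
6. If hits go on to cell assays, dilute the vesicles and note any patches beforehand. Normalize each cell contact to that vesicle's free membrane, avoiding its other junctions. Confirm recognition with a cellular readout and, where available, a more weakly recognized peptide on the same MHC.

Limits: Self-binding protein may still be recognized normally, so keep the batch. The class I evidence covers mouse and human alleles in one laboratory, and step 1 tells you whether your macaque protein behaves likewise. The cause is unsettled, but you can probe it with fresh size exclusion, mostly unlabeled protein and a density series. Do not presume the same behavior for class II, other anchors, sparse coats or cell membranes.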